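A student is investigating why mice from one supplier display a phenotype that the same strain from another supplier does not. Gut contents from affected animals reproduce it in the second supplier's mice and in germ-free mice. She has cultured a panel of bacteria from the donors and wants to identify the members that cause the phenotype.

**How did her transfer results arise?** An entire community moved together. Single isolates might fail in those same recipients because necessary partners are absent.

**Which mice should she screen in?** She should use affected-colony mice after an antibiotic has durably abolished their phenotype, since partners may survive or regrow. She then stops the drug and gives each group one isolate.

**How does she recognize a hit?** She gives saline to untreated and antibiotic-only controls from that colony. A hit shifts the phenotype away from the antibiotic-only value and back toward the untreated value.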